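Expectations formed on one kind of material tend to exaggerate how closely another will resemble it. Chemists remove sulfur from sediment extracts with copper, and fine powder destroys some pesticides in the process. Coarse, well-rinsed granules largely spare those pesticides in solvent, probably through their smaller surface area. Anyone forecasting from powder predicts far too much loss. The forecast silently includes a property that has changed.

Exercise

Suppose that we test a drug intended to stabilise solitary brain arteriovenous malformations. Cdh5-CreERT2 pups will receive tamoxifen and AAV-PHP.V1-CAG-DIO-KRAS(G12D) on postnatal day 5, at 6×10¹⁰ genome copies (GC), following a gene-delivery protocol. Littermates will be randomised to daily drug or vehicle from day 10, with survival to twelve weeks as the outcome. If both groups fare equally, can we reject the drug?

Solution

No step in this plan ties the dose to its new purpose. Widespread delivery is the powder here, and sparse lesion induction is the granules. The changed property is probably the number of cells that must be reached, so the required dose is overestimated. The copper error merely breeds needless caution, but this one costs animals: at 6×10¹⁰ GC, expect untreated pups to die by about day 20. Failure against such overwhelming disease could hide a real benefit for solitary lesions, so the drug cannot be rejected.

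A modest reduction will not do, since even 1×10⁹ GC produces nearly 60 lesions. Select the dose by lesion number, starting at about 3×10⁷ GC for roughly two per brain and survival into adulthood. Calibrate the lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC. Then test the drug on confirmed lesions, measuring their growth and bleeding.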